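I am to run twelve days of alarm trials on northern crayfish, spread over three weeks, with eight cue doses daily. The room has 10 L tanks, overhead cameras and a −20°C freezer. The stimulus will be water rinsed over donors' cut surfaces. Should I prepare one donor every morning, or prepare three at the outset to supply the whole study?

My only reason for favoring daily preparation is a belief that preservation would destroy the activity. Such beliefs tend to overstate the loss, because a response can depend on one small, sturdy component. I remember that brain slices can be usefully restained with antibodies even after protease digestion, possibly because recognizable protein fragments remain.

If I am similarly underrating what a crayfish can detect in thawed rinse, I will kill four times as many donors as necessary and change the stimulus every day. In fact, this rinse can trigger alarm after about a month frozen, even diluted to one donor per 10 L. That is an observation without an explanation, and not every lab agrees, so I must test my batch.

I'll take three donors, including both sexes, collect 100 mL from each, then filter, pool and immediately freeze fifteen 20 mL aliquots. Each day I'll thaw one, make it up to 200 mL, and deliver 20 mL per tank within 3.5 hours. I'll compare it with water at the start and throughout, adding food odor so that the animals are moving. Active cue should reduce movement more than water does.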